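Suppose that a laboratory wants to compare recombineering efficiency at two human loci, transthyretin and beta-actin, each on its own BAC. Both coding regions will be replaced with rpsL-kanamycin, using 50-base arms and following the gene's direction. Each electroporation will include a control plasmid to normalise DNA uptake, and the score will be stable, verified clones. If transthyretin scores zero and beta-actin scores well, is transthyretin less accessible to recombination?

Unequal competence of the two cultures is the obvious objection, but normalising to the control plasmid deals with it.

The weakness is that an event is being measured by counting its surviving descendants. Such a count combines how often a product forms with how well it persists. Persistence can depend on a detail as apparently neutral as which way a marker faces, even when the marker brings its own promoter.

In this comparison, the event is cassette insertion and the survivors are BACs that remain intact in E. coli. Using the same direction at both loci looks fair, but doesn't guarantee equally stable products. Any recombinants that fail to persist will lower the apparent efficiency, and the laboratory could report an inaccessible locus that is actually open to engineering.

At transthyretin, the rpsL-kanamycin cassette gives no stable intermediates in the gene's direction, whereas the opposite direction gives verifiable clones. The mechanism is unknown, and the finding can't be assumed to hold at other loci. A zero would therefore show only that this design yields nothing usable.

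The laboratory should reverse the cassette at transthyretin and test both orientations at beta-actin. It should keep each locus's arms unchanged, exchange the 24-base cassette-binding segments of the primers, and verify clones by both junction PCRs and a pulsed-field digest after regrowth. Yields should then be reported separately for each orientation, as recovery of stable clones.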